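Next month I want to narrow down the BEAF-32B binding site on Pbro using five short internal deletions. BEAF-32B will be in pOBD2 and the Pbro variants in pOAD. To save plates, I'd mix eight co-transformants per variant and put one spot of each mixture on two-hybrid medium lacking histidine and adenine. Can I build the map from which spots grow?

Only one colony in ten or twenty activates the reporters when BEAF-32B meets intact Pbro in this system. Eight colonies will therefore contain no responder roughly 40–65% of the time, even when a deletion is harmless. A mixed spot that does grow hides how many colonies contributed.

Begin with intact Pbro and both empty-vector controls. Move about 100 colonies of each, one per patch, from plates without tryptophan and leucine to X-α-Gal plates that also omit histidine and adenine. Tally patches showing both growth and blue colour. Use Fisher's exact test against each control, and enlarge the sample if a modest excess is not significant.

With that minority established, the approach I would try first is the same tally on 50–100 colonies per deletion. Repeat rare positives from a new transformation and check them by pull-down of bacterially made proteins. The percentages do not measure affinity, and 0/100 means "not detected", with a 95% ceiling of about 3%.

Drop the mixed spots and pour enough plates for individual patches.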